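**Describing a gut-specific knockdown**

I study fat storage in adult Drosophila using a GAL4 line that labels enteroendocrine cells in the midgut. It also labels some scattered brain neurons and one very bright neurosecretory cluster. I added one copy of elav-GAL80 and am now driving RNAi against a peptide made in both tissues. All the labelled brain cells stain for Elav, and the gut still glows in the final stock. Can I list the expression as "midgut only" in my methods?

Not until you have looked at the nervous system in that stock. Elav staining doesn't show that a neuron makes enough GAL80 to bind up its GAL4. Repression varies with driver and cell type, so fewer neurons may switch off than the staining suggests.

Rank the neurons by driver strength. Provisionally expect the moderate ones to go dark, and suspect the bright cluster of escaping. Then image brains, nerve cords and guts from your experimental genotype carrying UAS-GFP, next to siblings without GAL80, at matched settings. Identify the cells with Elav and a marker for the cluster. Follow the axons too, as they can expose a cell missed in counts.

If the cluster persists, try two GAL80 copies or add a GAL80 specific to it, then image again. Until it is dark, a fat phenotype could reflect knockdown in gut or brain.

Such escape is known from qualitative imaging of clock neurons with DvPdf-GAL4 and Cry-GAL80. That doesn't establish it for your pairing, which may prove clean.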